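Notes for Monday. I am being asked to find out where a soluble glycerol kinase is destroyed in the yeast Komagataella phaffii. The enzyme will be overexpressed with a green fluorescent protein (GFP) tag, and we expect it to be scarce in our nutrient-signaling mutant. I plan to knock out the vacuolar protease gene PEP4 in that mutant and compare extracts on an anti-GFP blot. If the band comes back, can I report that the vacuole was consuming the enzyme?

An extract cannot tell me where the extra protein was sitting. In Saccharomyces cerevisiae lacking the phosphatase Sit4, removing PEP4 strongly restores the overexpressed adaptor Aly2-GFP, yet the restored protein is cytoplasmic and no GFP collects in the vacuole. If my enzyme behaves that way, I would be naming a compartment I had never seen it enter.

So the microscope comes first. I need the parent and the mutant, each with and without PEP4. I will stain vacuoles with the dye CMAC, starting at 15 μM, and score cells individually, since a blot can hide recovery in a minority.

If vacuoles turn green, I will blot for free GFP near 27 kDa, which survives vacuolar digestion. A tagged, endocytosed transporter will be my positive control. If the vacuole explains the loss, free GFP / (free GFP + intact fusion) should rise in the mutant and drop without PEP4.

If the recovered signal is cytoplasmic, I will measure mRNA and follow decay after blocking translation before I call it stabilization. The Saccharomyces dose of cycloheximide, 0.1 mg/mL, is my starting point. Should the band shift, I will incubate 15 μL of lysate with 40 units of calf intestinal phosphatase for 1 hour at 37 °C beside a mock tube. A shift lost only with phosphatase reflects phosphorylation.

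With neither green vacuoles nor recovery, I will turn to other routes, such as the proteasome.

Reading this, my benchmate asks, "Why would a vacuolar protease affect something outside the vacuole? Don't you need to know that first?"

For Aly2, the effect is probably indirect, perhaps through altered nutrient signaling that reduces destabilizing phosphorylation, though unseen vacuolar breakdown remains possible. My plan does not depend on which is right, because naming the vacuole takes evidence of entry and Pep4-dependent cleavage either way. I will build the four strains and book the microscope.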